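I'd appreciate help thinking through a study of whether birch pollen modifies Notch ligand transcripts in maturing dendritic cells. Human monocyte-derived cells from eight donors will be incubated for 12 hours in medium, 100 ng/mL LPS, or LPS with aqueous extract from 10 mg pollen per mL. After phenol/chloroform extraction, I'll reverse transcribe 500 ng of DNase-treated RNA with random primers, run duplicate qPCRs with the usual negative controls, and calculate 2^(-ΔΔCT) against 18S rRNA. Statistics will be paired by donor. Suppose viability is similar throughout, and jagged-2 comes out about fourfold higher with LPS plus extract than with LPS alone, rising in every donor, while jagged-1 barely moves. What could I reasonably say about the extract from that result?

My first thought is whether the reference could have moved instead of jagged-2. A fourfold change is about two cycles, and 18S is unlikely to shift that far with equal input of total RNA, most of which is ribosomal. A normalization error would also move jagged-1 by the same factor. With jagged-1 steady and viability similar, I can set that aside.

Next I wonder about endotoxin in the extract. Pollen can carry some, but both groups already receive 100 ng/mL LPS, which is usually near saturation for these cells. A little more is unlikely to raise one ligand fourfold in every donor while leaving the other alone. Other microbial material could contribute, so I would attribute the effect to the extract as a preparation, without naming an active ingredient.

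I would also look at the medium group to choose my wording. If LPS alone lowers jagged-2, the extract may be preventing that fall, whereas a level above both groups would indicate a net increase. Either way, the comparison with LPS holds.

I think you could reasonably say that aqueous birch pollen extract raises jagged-2 mRNA about fourfold relative to LPS alone in maturing monocyte-derived dendritic cells at 12 hours, consistently across eight donors, with little effect on jagged-1. That is good evidence that it differentially modifies Notch ligand transcripts. Whether it acts without LPS would need an extract-only group, and claims about surface protein, Notch signalling or Th2 polarization would need their own measurements.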